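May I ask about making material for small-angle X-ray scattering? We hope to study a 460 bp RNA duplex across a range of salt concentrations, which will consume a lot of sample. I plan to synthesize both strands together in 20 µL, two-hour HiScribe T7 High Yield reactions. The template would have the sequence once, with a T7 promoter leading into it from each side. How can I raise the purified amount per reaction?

Use two copies of your sequence, transcribed outward from central promoters. For this kit and length, expect about three to seven times the duplex your inward-facing template would supply.

Arrange the insert as terminators, sequence, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, sequence, terminators. Keep the copies identically oriented so that you obtain complementary strands. Confirm both after cloning, and cut only the plasmid backbone. Transcribe as planned, digest the DNA, trim the single-stranded ends with RNase T1, and purify for your salt series.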